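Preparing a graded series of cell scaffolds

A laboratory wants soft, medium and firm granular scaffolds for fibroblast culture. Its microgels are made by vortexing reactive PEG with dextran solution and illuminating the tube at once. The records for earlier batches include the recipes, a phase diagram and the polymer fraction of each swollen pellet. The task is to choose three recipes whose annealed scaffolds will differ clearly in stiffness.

Such pellets come from droplets that gel while mixing apparently still has the phases partly homogenized. Their polymer content therefore follows overall PEG, and recipes chosen for different tie-line endpoints may turn out alike.

Fit pellet fraction = a + b × overall PEG, then select recipes spanning at least twofold in PEG, all within the two-phase region with excess dextran-rich phase. Cure promptly, since long waits raise polymer content. Stiffness also tends to fall as the dextran-rich to PEG-rich volume ratio rises, so model it on both variables. The evidence is limited, so confirm the ranking by scaffold rheology.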